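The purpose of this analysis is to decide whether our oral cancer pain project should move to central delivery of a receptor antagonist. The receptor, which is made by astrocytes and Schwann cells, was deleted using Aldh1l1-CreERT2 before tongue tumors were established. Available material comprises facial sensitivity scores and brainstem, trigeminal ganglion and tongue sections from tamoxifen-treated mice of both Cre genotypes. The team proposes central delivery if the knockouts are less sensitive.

Behavior alone will not determine the route, because deletion may extend to the tumor's own nerves. Schwann cells in tumor-bearing tongue express Aldh1l1, and we expect less receptor there in Cre-positive mice. This expectation rests on staining for a single floxed protein, so we will measure the size of any loss ourselves.

We will first co-stain tongue for Aldh1l1 and S100. Nerves will be located by beta-III tubulin, ensuring that receptor-negative bundles are retained. Receptor intensity in the glial area, minus background, will be averaged per mouse and compared with Cre-negative littermates. Brainstem and ganglion will be assessed alongside.

A partial reduction will be considered compatible with Schwann cell targeting. Unchanged staining will prompt confirmation of brain induction and a test for recombination in nerve.

Reduced sensitivity will be attributed to Aldh1l1-expressing cells, potentially including astrocytes, ganglionic glia, Schwann cells and liver. We will commit to central delivery only if a brainstem-restricted manipulation or a second driver locates the effect centrally. Otherwise, treatment at the tongue remains a candidate.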